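Can getting cells ready for a test change its answer? Candida yeast unable to make the sugar trehalose die during routine dilution in saline, probably from osmotic shock, so colony counts understate their survival.

Likewise, BeHAPe cells, a human line used for electrical recording, blister when pipetted or put into fresh medium, probably owing to a stray mutation. Electrodes then seal poorly. The mechanisms differ, but each time routine handling degrades performance before measurement begins.

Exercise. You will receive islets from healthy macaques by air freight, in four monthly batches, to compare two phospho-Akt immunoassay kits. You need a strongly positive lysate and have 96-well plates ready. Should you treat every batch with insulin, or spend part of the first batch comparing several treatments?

Solution. Isolation and freight correspond to dilution and pipetting. They might weaken the insulin response, making both kits seem insensitive. You cannot undo the journey by pipetting gently, so run the comparison and include a corrective treatment.

Shipped islets from non-diabetic humans can respond poorly to insulin or IGF-1, partly through mTOR/S6K1 feedback on the receptors' IRS adaptors, possibly induced by stress. Findings vary between laboratories, and extension to macaques is a guess to be checked.

Compare vehicle, insulin, 100 ng/mL IGF-1, the mTOR-damping drug MSDC-0160 (10, 20 and 50 µM), and IGF-1 plus drug, for 90 minutes. Blot Thr308, Ser473 and total Akt. Choose the combination if it raises both sites where ligand alone fails.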